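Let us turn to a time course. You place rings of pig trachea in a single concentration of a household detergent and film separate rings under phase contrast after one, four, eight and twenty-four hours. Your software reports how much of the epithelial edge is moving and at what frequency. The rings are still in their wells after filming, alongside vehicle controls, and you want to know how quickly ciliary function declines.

You might trust any frequency backed by enough moving edge. But both numbers come from flickering pixels, and both can stay substantial after most cells die. So establish survival first. Run resazurin on each filmed ring against time-matched controls. Where low viability is corroborated by lactate dehydrogenase leakage or epithelial loss, report cytotoxicity and drop that ring from both time courses. This rule is untested in rings, where deeper cells also contribute metabolic signal, so check it against sections. A video cannot tell you that its own subject is alive.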